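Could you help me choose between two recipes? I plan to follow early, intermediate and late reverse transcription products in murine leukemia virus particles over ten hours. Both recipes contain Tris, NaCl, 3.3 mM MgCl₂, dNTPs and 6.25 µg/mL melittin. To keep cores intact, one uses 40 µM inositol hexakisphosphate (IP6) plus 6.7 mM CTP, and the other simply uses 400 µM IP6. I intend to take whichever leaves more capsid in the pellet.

Many people would first ask whether the melittin is too harsh, but yours is comfortably within the working range of about 3–12.5 µg/mL.

My concern is your deciding test, which counts how much machinery remains when you want to know how much it produces. Producing something makes demands that merely staying assembled does not, so a count can flatter a failing system. Fly geneticists run into this when the actin cones that separate developing sperm look normal and move in formation, yet leave sperm without their individual membranes.

Your pellet tells you as little about finished DNA as those cones tell them about finished sperm. The high-IP6 recipe could do very well by that test, and you would then mistake its scanty late products for the particles' natural pace.

Take the first recipe. CTP does more than stabilize cores, because this system needs millimolar ribonucleotides for efficient synthesis even when IP6 and dNTPs are present. We don't know why. ATP at 6.7 mM also works, but GTP and UTP don't, despite stabilizing cores, and tenfold more IP6 recovers only a little activity. Use a neutralized CTP stock, stay at 40–80 µM IP6, and base any further choices on qPCR yield. Include one tube without CTP, which should give much less DNA.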